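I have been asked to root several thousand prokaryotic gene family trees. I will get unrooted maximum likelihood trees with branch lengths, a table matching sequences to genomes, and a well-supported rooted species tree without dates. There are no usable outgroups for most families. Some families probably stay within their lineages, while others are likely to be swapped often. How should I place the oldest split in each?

The usual approach is parsimonious reconciliation at the default loss/duplication/transfer costs of 1/2/3, and its flaw is that transfer is too cheap for good rooting. In simulated prokaryotic families, dearer transfer puts roots closer to the true position on average, even when transfer is very frequent or the trees contain errors. So I must resist discounting it for the mobile families.

First, I will set the costs to 1/2/5. For each candidate root, the program finds the history that minimizes losses + 2 × duplications + 5 × transfers, and I keep the root with the lowest total.

Second, I need another method for the mobile families, because heavy transfer pushes reconciliation roots toward the tips. In real transfer-rich bacterial families, the higher cost reduces that skew only slightly. Minimal ancestor deviation (MAD) uses branch lengths to find the root that departs least from a molecular clock. In simulations, tuned reconciliation beats it when events are few, even on error-rich trees, but loses at moderate transfer on reconstructed trees and has no advantage under heavy transfer.

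Third, I have to work out which situation I am in. I will root the widely distributed families both ways, choose a trusted, reasonably balanced deepest species split that transfers rarely cross, and count how often each method recovers it. If reconciliation cuts off a few tips where MAD recovers that split, the problem probably affects my data.

My write-up should say that reconciliation's advantage comes from simulations with a correct species tree and is not established for real families. It should also say that MAD gets worse as lineages depart from a clock.

Since all my trees are reconstructed, families with moderate or heavy transfer will get MAD roots, and those with few events will get reconciliation roots at 1/2/5.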